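To remove maternal grainyhead (grh) from Drosophila embryos, you would normally make germline clones over the common 2R FRT ovoD chromosome, so that only clones produce eggs. However, that chromosome is zygotically lethal over grh alleles, leaving no females in which to make clones.

A likely but unproven explanation is that ovoD is inserted in grh, though a separate lesion on that chromosome could also be responsible. The lethality does not occur with ovoD insertions on other chromosomes, but those cannot select clones on 2R. Whether it extends to independent 2R insertions or to mutations in other genes isn't established. For other genes, ovoD remains the usual choice, provided that the mutant/ovoD females survive.

Before building stocks, cross your balanced 2R FRT ovoD males to balanced females carrying each of two independent grh alleles, and to a balanced FRT control with wild-type grh, without heat shock. Count about 100 adults per cross, expecting about a third to lack the balancer if the combination is viable. Losing that class with both alleles, but not the control, shows the incompatibility.

Making clones over an FRT GFP chromosome works for grh:

1. Induce FLP recombination in FRT42D grh/FRT42D GFP females, using a maternally expressed GFP.
2. Mate these females to males without GFP. Heterozygous grh fathers also remove zygotic function from half the clone-derived embryos.
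3. Hand-pick GFP-negative embryos before fixation. Heterozygous germlines load GFP into their eggs, so negative embryos come from mutant clones.
4. Expect few usable embryos, and multiplex your in situ probes to conserve them.

Do not score embryos without lacZ stripes as zygotic nulls when the fathers carry CyO, ftz-lacZ. Half should inherit the balancer, yet very few stain when maternal grh is absent, although this observation is less certain. Grh may support ftz expression, but that explanation isn't established, and a staining or staging problem could look the same. Stain stage-matched GFP-negative and GFP-positive siblings side by side. Unless about half of each group has stripes, report zygotic genotype as unknown.

In late stage 5 embryos from grh^IM clones, ind expression ranges from a weak, thin stripe to almost complete loss. Zygotic genotype might contribute to that range, but don't assume that the most severe embryos are the nulls.

Unless your cross shows that grh/ovoD females survive, make grh germline clones over FRT GFP and sort the embryos by hand.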